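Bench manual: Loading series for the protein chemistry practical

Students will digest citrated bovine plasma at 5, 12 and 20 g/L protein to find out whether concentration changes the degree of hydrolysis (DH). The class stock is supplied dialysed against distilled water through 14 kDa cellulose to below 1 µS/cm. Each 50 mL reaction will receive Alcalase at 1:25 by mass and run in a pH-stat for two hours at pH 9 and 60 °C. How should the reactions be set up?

A dilution series misleads when it starts from untreated citrated bovine plasma, which falls about a third short of dialysed plasma in DH even at 5 g/L. The class stock has already been thoroughly dialysed against water. Whether the benefit comes from losing small solutes or from a change in the proteins, it has already been gained, so ordinary dilution is correct.

1. Measure the protein concentration of the stock as supplied, because all volumes and doses depend on it.
2. Take portions containing 0.25, 0.60 and 1.00 g of protein and make each up to 50 mL with distilled water. These give the three loadings.
3. Bring each to 60 °C and pH 9 before starting, so that the initial adjustment is not counted as hydrolysis.
4. Add 10, 24 and 40 mg of enzyme respectively, which keeps the ratio constant.
5. Titrate for two hours and calculate DH from the base consumed, which tracks the bonds cleaved.

Expect nearly 20% at each loading, and compare the results directly without further treatment of the stock.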